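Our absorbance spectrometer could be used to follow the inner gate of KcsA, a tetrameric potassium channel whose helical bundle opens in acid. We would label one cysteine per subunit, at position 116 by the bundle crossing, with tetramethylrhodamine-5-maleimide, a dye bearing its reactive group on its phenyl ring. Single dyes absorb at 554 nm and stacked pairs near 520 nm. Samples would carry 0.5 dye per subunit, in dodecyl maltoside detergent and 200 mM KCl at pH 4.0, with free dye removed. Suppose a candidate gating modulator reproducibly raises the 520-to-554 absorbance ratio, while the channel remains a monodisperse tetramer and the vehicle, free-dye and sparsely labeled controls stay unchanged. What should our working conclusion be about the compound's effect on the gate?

A higher 520-to-554 ratio means more stacked dye, and the tempting inference is that the helices have drawn together and closed the gate. First I need to know whether the change belongs to the protein. A compound could absorb near 520 nm, bind rhodamine or alter its partitioning into detergent, but those effects should appear in the free-dye or sparsely labeled controls. Aggregation could stack dyes between channels, but the tetramer stays monodisperse. Half labeling leaves about 69 percent of tetramers with at least two dyes, a fraction the compound cannot change. So I accept a rearrangement within the channel.

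The dye, however, has its own bulk and geometry. Its phenyl ring sits roughly perpendicular to the xanthene plane, and the maleimide projects outward from that ring. Rhodamines favour stacking with their phenyl groups pointing away from each other. Each fairly rigid arm spans somewhere near 8 to 10 angstroms, so a comfortable pair needs attachment points roughly 15 to 20 angstroms apart. Anchors can therefore be too close for good stacking as well as too distant.

Near the closed bundle crossing, neighbouring subunits are only about 10 angstroms apart, with packed helices obstructing the route between opposite ones. Opening spreads neighbours toward 15 to 20 angstroms and creates room between them. At position 116, opening could thus bring the dyes into their preferred arrangement, while closure could break pairs apart.

The acid also matters, because pH 4.0 already favours opening and might leave little room for more. Yet the bundle samples several degrees of opening, so a compound could still shift that distribution. None of this establishes conduction, since the selectivity filter can inactivate separately.

My working conclusion is that the compound favours a more open inner gate. I am fairly sure of a rearrangement but only tentative about its direction, given these rough distances. Before calling it an opener, I would measure the same labeled preparation at pH 7 and pH 4 without compound, checking that opening itself raises the ratio.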